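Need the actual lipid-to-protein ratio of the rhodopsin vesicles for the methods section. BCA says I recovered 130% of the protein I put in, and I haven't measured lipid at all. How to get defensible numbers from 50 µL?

Measure rhodopsin by its 500 nm absorbance and lipid by phosphate assay. Lipid interferes with BCA, which probably explains the 130%.

Under dim red light, dissolve 20 µL to 100 µL in 1% DDM with 20 mM neutral hydroxylamine. Read in a microcuvette before and after bleaching, and convert the difference using 40,600 per molar per cm. This counts intact pigment, so use amino acid analysis if the sample is bleached or too dilute.

Run a Bartlett or Rouser assay on three 5 µL aliquots, diluted to fit standards of 5 to 80 nmol, with a buffer blank. If your buffer contains phosphate, extract the lipid first or use the Stewart assay with your own lipids as standards.

Report moles of phospholipid per mole of rhodopsin, naming both methods.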